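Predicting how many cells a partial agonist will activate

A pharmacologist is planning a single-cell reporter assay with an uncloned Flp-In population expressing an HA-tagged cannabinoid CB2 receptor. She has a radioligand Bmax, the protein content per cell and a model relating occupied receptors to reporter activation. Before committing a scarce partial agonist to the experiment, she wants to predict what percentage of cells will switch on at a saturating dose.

Base the prediction on a measured expression distribution, and carry both broad and narrow alternatives until you have one. Integration at one site followed by drug selection does not make a pool behave like a clone. Some receptors express evenly, whereas others span undetectable to very high levels. The evidence for this is qualitative and does not establish how often it happens.

The consequences can be large. If half the cells lack receptor, the others hold twice the average. A uniform model might then predict that every cell responds modestly, when only half can respond at all.

1. Obtain the average copy number, M = 0.602 × Bmax × P, using fmol/mg for Bmax and picograms of protein per cell for P.

2. Stain the tag and run flow cytometry, with parental cells defining the detection limit. Match the compartment reached by the radioligand: chilled live cells with an extracellular tag report surface receptor, and permeabilised cells report the total.

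3. Subtract background, scale the intensities to average M and resample them. Alternatively, set the negative fraction f to zero receptors and give the rest a mean m = M/(1 − f). For lognormal positives with coefficient of variation c, take σ² = ln(1 + c²) and μ = ln(m) − σ²/2.

4. If staining is unavailable, keep M fixed and cross f = 0, 0.25 and 0.5 with c from 0.35 to 1.5. These are trial values. Give negatives a small count too, since undetectable receptor may signal.

5. Pass each simulated cell through the activation model and count responders. If the scenarios lead to different decisions, stain before using the compound.

6. Confirm that the simulation recovers M, the negative fraction and the upper tail. Ideally, co-stain receptor and reporter, comparing positive and negative cells within each well.

A narrow model is justified once staining shows one tight positive peak. Sorting the brightest tenth may improve uniformity, but both Bmax and the distribution must then be measured again.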